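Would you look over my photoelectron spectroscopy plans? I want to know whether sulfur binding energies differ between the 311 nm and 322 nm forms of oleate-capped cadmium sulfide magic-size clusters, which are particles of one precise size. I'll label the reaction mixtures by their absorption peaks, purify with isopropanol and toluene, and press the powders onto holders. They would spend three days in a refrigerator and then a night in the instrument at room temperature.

Your labels need confirming on the powders themselves. In these clusters, that purification sometimes yields ordinary quantum dots, and temperature alone interconverts the two forms. Dots could create a false difference in your sulfur signals, while switching could erase a real one. What happens varies between labs, so work through this with your own batches.

1. Heat the cadmium oleate and sulfur mixture for 20 minutes at 180 °C. Incubate about 20 hours, using 4 °C for the 311 nm form and 60 °C for the 322 nm form. Save both absorption spectra.

2. Combine about 160 mg of each mixture with 3 mL of isopropanol and 1 mL of toluene. Spin down, vacuum-dry promptly, and scan a small portion as soon as it is redispersed.

3. Stay with oleate if each peak keeps its position and roughly 10 nm width, with nothing new at longer wavelengths. A move from one peak position to the other means switching, which alcohol also can cause. Absorption past both points to dots.

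4. For dots, start by trying quicker drying or an aprotic precipitating solvent, and let another spectrum tell you whether that helped. You can also adapt the synthesis to phenylacetic acid in place of oleic acid, which gives both powders without notable dots. Its core might not be exactly the same, so use one coating for both samples and repeat the checks.

5. Rehearse the three refrigerated days and the night at room temperature with spare powder. This is especially important for the 322 nm form, which cold may not preserve. Redisperse and scan immediately. If the 311 to 322 nm absorbance ratio drifts here or during purification, try shorter waits or another temperature, keep out moisture and alcohol, and repeat.

6. Run powders that pass both tests, then recover some from each holder for a final absorption spectrum. Compare binding energies only if each still matches its starting mixture.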